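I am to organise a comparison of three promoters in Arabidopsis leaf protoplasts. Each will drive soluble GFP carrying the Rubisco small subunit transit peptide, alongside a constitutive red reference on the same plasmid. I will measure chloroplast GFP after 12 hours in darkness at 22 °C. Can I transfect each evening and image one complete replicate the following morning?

Uneven transfection is the obvious concern, but the reference on the same plasmid lets me correct for it.

I am also reading out a protein that has to be transported, and unfinished transport can put a signal in the wrong compartment. Dark protoplasts do this to SCY1, which enters the chloroplast and then fails to move from stroma to thylakoid, probably because the proton motive force is too weak.

For that to affect me, my reporter would need an onward step into the thylakoids. It has none. This transit peptide takes soluble GFP to the stroma, and import carries on in the dark.

I will keep the ordinary schedule, with three independent preparations on three evenings and every promoter represented in each. After the same 12-hour dark incubation, I will image with fixed settings and compare green-to-red ratios, treating each preparation as one replicate.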